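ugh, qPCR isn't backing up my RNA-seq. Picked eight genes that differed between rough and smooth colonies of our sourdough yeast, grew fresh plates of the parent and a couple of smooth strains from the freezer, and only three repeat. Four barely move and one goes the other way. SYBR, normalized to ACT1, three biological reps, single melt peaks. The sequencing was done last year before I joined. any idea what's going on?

My best bet is that your strains or growth conditions differ from those sequenced. In order, I'd check these:

1. Smooth isolates can have different causes, and colony age, medium and crowding all shift expression. Match the original strains and protocol, and analyze each strain separately.
2. The original hits may be weak. Check replication, counts, batches and sample labels, since changes under twofold are hard to confirm with three replicates.
3. ACT1 may vary between colony types. Add ALG9 and TAF10 as references.
4. Single melt peaks don't exclude poor efficiency or genomic DNA. Run dilution curves (90 to 110%) and no-RT controls.

The quickest test is qPCR on leftover sequenced RNA. Agreement with the sequencing points to strains or growth, while disagreement points to the assay or analysis. If none remains, reanalyze the reads before regrowing.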